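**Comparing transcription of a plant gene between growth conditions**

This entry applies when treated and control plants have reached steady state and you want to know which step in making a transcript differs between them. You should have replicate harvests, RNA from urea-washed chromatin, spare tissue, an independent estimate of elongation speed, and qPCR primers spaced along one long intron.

Flat chromatin ratios are usually read as altered initiation, but lingering excised introns can mask faster splicing by adding 3' signal.

1. Tile total RNA too, because its lariat fraction f is known to be 1.
2. Check its calibrated control profile, which sets the interpretation. A decline means degradation outpaces elongation, so a rising treated/control total ratio suggests slower splicing. A rising control reverses this.
3. Fit both fractions' ratios using S(x) = F[(L − x)/v + 1/ks + fx/kd], leaving chromatin's f free, to separate initiation (F) from splicing (ks). Here x is position, L is intron length, and v and kd are elongation and lariat degradation speeds.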